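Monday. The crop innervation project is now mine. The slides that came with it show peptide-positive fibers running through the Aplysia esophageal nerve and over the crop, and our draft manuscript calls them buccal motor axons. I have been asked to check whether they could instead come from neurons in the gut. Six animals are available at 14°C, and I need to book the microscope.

If I ligate one esophageal nerve per animal this morning, when do I collect? Tuesday is tempting on transport arithmetic alone, but the nerves would probably look normal. Wednesday could give an ambiguous answer. The sutured animals therefore stay in their tank until Thursday morning, a full three days, and imaging goes into next week.

I also need to watch for the right thing. Peptide may never collect beside the silk. What should change is the stretch cut off from its somata, which dims, presumably as it degenerates. If our draft is right, that will be the crop side. If gut neurons supply most fibers, it will be the buccal side. I will process the intact partner nerve on the same ganglion as my standard of normal brightness, or I could mistake an unchanged stretch for an enriched one.

Three days is only known to suit one peptide, so I will hold two animals longer. If nothing dims, the question stays open. If something does, I will seek double-labeled somata in several biocytin backfills.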